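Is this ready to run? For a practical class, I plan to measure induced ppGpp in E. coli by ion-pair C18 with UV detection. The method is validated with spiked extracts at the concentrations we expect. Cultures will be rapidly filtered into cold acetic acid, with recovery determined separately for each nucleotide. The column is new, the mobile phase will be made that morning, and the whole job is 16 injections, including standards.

Extraction losses are the usual objection, and your separate recovery corrections cover them.

Repeatedly loading cell extract onto one column does raise the question of what stays behind, since deposits can spoil a sensitive peak well before the column wears out. For ppGpp, accumulated divalent metals are the probable reason that the peak can split and read low after 30–50 injections.

That requires a history of use, which your column lacks. You will finish at injection 16, before even a preventive EDTA wash would fall due. Your validation also establishes that these ppGpp levels are measurable on C18.

Go ahead as written. Equilibrate until retention is stable, run your standards and samples, divide each result by its own recovery, and finish with your normal solvent wash.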